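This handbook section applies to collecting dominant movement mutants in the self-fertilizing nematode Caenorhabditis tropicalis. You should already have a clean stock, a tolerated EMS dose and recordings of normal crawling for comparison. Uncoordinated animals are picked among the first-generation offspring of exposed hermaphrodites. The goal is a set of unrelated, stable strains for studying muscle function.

Most people would first reach for late L4s or young adults. However, EMS damage becomes mutation after a variable number of divisions, so their offspring can be mosaics that move badly but lack the allele in their germline.

1. Hatch bleached eggs overnight without food, then feed them. Synchrony excludes older parents.
2. **Expose the larvae at about L2.** This matters most, because mutations can then become fixed while the parental germline divides. Identify the first molt on a spare plate, where pumping and crawling briefly stop.
3. Use many parent plates and inspect them throughout laying. Expect only small groups of identical siblings, since fixation lags behind exposure.
4. Isolate several candidates from each positive plate to cover sterility, but retain one line to ensure independence.
5. Examine their progeny, expecting about three-quarters affected from heterozygotes. Divide the number transmitting by the number fertile, and expose earlier if the result is poor.

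This advice rests on limited C. elegans evidence. Confirm the best stage locally by counting independent heritable lines per exposed parent.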